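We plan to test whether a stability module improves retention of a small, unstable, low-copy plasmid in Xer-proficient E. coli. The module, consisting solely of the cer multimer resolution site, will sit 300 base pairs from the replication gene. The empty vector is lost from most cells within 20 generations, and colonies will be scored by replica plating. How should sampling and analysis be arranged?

The usual concern is a control too stable to leave room for improvement, but this vector's rapid loss disposes of that.

The insert's closeness to an essential gene is also worth examining, since a protein that creeps outward along DNA can switch off nearby promoters. With type IA partition cassettes, ParB probably conceals stabilization in this way, which is why they are tested between lac operators on a plasmid carrying lacIq.

Such interference requires a spreading protein. The cer site brings none: it recruits the host's Xer machinery, which assembles locally to convert multimers into monomers. Direct cloning is therefore appropriate.

Grow three independent cultures of each plasmid without selection, and plate on nonselective agar at 0, 20 and 40 generations. After replica plating, divide resistant colonies by all colonies tested. Compare the module with the empty vector, treating each culture as one replicate.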